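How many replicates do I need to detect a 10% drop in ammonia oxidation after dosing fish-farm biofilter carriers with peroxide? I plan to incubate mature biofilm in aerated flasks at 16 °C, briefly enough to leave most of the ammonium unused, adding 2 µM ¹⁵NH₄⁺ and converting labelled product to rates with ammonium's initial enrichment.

Your calculation holds a changeable quantity still. Errors in such assumptions migrate into the result, even when the curve looks perfect. A polymerase's tidy saturation curve, for instance, can understate nucleotide affinity, possibly because the model omits a second binding event.

Your biofilm may release unlabelled ammonium, lowering enrichment and hence the apparent rate. If peroxide increases that release, you could report inhibition falsely. This probably happens with acidified lake water, though for biofilters it is only my suspicion.

No number of replicates would make that 10% drop conclusive, since all share the bias. First run a pilot, measuring ammonium enrichment at four times in both treatments, and divide by each flask's time average. Choose your replication from the scatter of those corrected rates, and keep tracking enrichment in the full experiment.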